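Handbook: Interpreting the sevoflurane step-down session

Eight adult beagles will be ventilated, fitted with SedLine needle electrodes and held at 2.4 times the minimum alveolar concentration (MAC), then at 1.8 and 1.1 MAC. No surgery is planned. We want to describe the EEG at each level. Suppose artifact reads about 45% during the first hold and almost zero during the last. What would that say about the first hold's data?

1. Hold off on rejecting the data. In dogs, SedLine can label heavily suppressed EEG as artifact, so treating 45% as proof of movement could cost you the deepest part of the session.

2. Open the raw EEG beside the suppression ratio and muscle activity. Flat stretches with a high ratio and little muscle signal support real suppression. A moving dog with active muscles and an unsuppressed trace warrants exclusion.

3. Mark flat and continuous passages in each animal, choosing times when muscle activity is low and nobody handles the leads. If artifact repeatedly climbs as the trace flattens and drops as activity resumes, filtering on it will remove deep periods. If it is high in both, search for bad contact or interference. If it is low in both, suppression is not being flagged.

4. Avoid turning the percentage into a depth score. High sevoflurane readings accompany early high doses and low blood pressure, so depth alone cannot take the credit. Heavy suppression also occurs with little artifact.

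5. Retain the verified suppression from the first hold, and cut only movement or confirmed recording faults.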